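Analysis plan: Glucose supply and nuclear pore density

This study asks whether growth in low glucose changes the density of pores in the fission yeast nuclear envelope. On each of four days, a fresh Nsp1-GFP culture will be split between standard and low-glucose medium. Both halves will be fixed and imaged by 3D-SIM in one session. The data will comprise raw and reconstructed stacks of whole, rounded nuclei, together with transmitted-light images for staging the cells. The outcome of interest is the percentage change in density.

The two media will be compared directly. Separate marker baselines are needed when groups carry different tagged nucleoporins, whose counts can disagree even at equal brightness. Both arms here come from a single Nsp1-GFP culture, so that source of disagreement is absent and the standard-medium half is a sufficient control.

1. **Selection.** We will compare cells at the same cell cycle stage, because pore number climbs during interphase.
2. **Counting.** Software will repeatedly log the brightest remaining voxel and exclude a spheroid around it, initially 320 nm across and 625 nm deep. It will stop at 25% of the maximum for that nucleus. After a visual check, the parameters will be held constant for both arms.
3. **Density.** Each count will be divided by the area of a convex hull fitted to the spots. Up to 10% of spots may be rejected if doing so increases the proportion on the hull. Any lobed nuclei will be flagged as having unreliable areas.
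4. **Primary outcome.** Every density will be divided by that day's standard-medium mean. We will report the four daily low-glucose ratios, their mean and their spread. Percentage change equals 100 × (ratio − 1).
5. **Undercounting.** Synthetic nuclei with known pore numbers and our instrument's blur and noise will pass through the same analysis. Corrected counts will equal observed counts divided by the fraction recovered, and will be labeled as Nsp1-GFP estimates. Losses of around 10–30% are expected for random arrangements at 4–7 pores per square micrometer. They increase with density, and random simulations understate them if pores cluster.
6. **Supporting measurement.** We will calculate background-subtracted total nuclear fluorescence per surface area from the raw stacks. A fall in spots without a fall in this signal will be reported as possible clustering.

A consistent shift in the ratios, supported by fluorescence, will be interpreted as a change in pore density.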